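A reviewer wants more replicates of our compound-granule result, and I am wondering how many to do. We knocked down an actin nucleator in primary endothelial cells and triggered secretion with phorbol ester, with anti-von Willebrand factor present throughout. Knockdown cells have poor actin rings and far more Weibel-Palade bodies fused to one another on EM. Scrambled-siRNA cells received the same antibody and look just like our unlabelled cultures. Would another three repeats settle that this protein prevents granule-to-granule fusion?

Spend those repeats on a design that includes knockdown cells without antibody. Your normal-looking control only shows that antibody does little when actin works. Likewise, disrupting actin with cytochalasin merely leaves fused granules open for minutes, with no rise in cumulative fusion. It is the combination that causes a large rise, and repeating your present design would reproduce it faithfully.

In each repeat, split both scrambled and knockdown cells into dishes stimulated with or without antibody. Stain all of them for surface von Willebrand factor after fixing, using 10 nm gold and no detergent. From serial sections, calculate the share of labelled granules that clearly contact a second granule.

Call knockdown minus scrambled A in the antibody-free dishes and B in the others. A is your protein's effect, and B minus A is the interaction.

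If A is near zero and B is large, blocked cargo release is the explanation, most likely acting through stalled clathrin-mediated retrieval. If A is substantial, antibody cannot account for it, although the knockdown might itself impair release or retrieval.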